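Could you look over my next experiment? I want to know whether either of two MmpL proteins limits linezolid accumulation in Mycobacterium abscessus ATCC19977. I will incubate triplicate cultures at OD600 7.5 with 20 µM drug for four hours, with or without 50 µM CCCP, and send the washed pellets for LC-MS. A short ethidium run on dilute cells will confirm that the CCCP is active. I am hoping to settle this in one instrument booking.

Validating CCCP on ethidium and then trusting the drug result is customary, but here it can eliminate a real contributor. In your strain, that dose raises ethidium without detectably raising linezolid, whereas depletion of the MmpL protein MAB_2303 raises linezolid.

Add ethidium arms, with and without CCCP, from the same culture under your exact drug conditions. If they do not separate, try reducing density or titrating CCCP.

Put most of your effort into inducible CRISPR interference. Confirm that each knockdown sensitizes cells, deplete for 18–24 hours and run your linezolid incubation with two cold washes. Include uninduced cells, a non-targeting guide and MmpL non-hits. Normalize signals to an internal standard, compute A = pellet / (initial medium × optical density), and look for a depleted-to-undepleted ratio above one.

Next, restore a guide-resistant operon, with a similarly expressed, predicted inactive version for comparison. Judge rescue by linezolid levels, since growth can partly return without them detectably dropping. Rescue supports a role in limiting accumulation, though it cannot establish transport.

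Book a second session, keep both proteins, and call a flat result "no detectable CCCP effect".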